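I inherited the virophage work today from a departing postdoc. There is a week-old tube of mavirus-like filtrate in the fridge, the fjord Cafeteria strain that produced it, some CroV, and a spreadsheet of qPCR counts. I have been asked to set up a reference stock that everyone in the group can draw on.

What has to survive is infectivity, and these particles are said to lose it in the freezer. I know of no supporting measurements, so I could compare growth from chilled and thawed samples on the side. Could I just reinduce the fjord strain? No, it might give a different mixture each time.

So I need the virophage integrated in a clone I can freeze. First I must find a host that releases no virophage with CroV. I'll give it twice-filtered material at several doses, with no CroV to kill it, and passage it for a week. I want 0.1–0.3 polymerase B copies per genome in washed cells, so that carriers mostly have one. Only about a tenth to a quarter will be carriers, which means several plates at 0.3 cells per well. I'll freeze the positives and the untouched host.

Users will induce with CroV, then amplify once in untouched host at a virophage multiplicity of 0.01 or less, to avoid suppressing CroV. I'll take a vial through all that and sequence the product before announcing anything.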